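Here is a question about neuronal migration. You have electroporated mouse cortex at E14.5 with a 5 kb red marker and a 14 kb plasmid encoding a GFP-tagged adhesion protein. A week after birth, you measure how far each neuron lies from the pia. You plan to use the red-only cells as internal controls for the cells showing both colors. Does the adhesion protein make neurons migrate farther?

Match your plasmids in length and supercoiling before you answer. Even an inert large plasmid favors later-born, superficial neurons, while its smaller partner also labels older, deeper ones. Dilution predicts the reverse, but small DNA apparently travels farther into the progenitor zone, catching cells already leaving. Your controls may simply be older, and equal molarity won't fix that. Save unequal sizes for staggering cohorts. The evidence is still limited, so pair your original marker with an inert 14 kb GFP plasmid and measure, within each brain, how much shift size alone produces.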